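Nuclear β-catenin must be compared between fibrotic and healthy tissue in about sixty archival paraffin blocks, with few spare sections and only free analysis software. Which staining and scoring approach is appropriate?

I would use chromogenic DAB immunohistochemistry on one section per block and score it in QuPath. DAB avoids the autofluorescence of collagen and old paraffin tissue, and the haematoxylin lets you judge morphology on the same slide.

1. Optimise on surplus tissue. Desmoid tumour is a good nuclear positive control, normal epithelium should show membrane staining, and omitting the primary reveals background.
2. Cut fresh 4 µm sections onto charged slides and stain within a week or two, since stored sections lose antigenicity. Take one spare at the same sitting.
3. Use a diagnostic total β-catenin monoclonal, such as clone 14 or β-catenin-1. Start with 20 minutes of heat retrieval at pH 9, block peroxidase, titrate around 1:100 to 1:400 for a concentrate, and use polymer detection. Keep the counterstain light.
4. Stain everything in one run, or balance the groups across runs with a shared control and fixed DAB time. Match block ages where possible.
5. Scan at 40x with identical settings and code the filenames. In QuPath, set the stain vectors, annotate comparable regions and detect nuclei using optical density sum.
6. Train a classifier to separate epithelium, stroma and inflammatory cells, because fibrosis changes the cell mix. Aim for at least 500 relevant cells per case.
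7. Report the percentage of positive nuclei per compartment at one fixed threshold, with an H-score as a secondary measure. Compare groups by Mann-Whitney test, using one value per patient.

The main trap is membrane or cytoplasmic DAB spilling into nuclear outlines, especially in thin fibroblasts. Check that nuclear staining exceeds the adjacent cytoplasm, and have a blinded observer score about fifteen cases to confirm agreement.

If segmentation is unreliable or you have no scanner, two blinded observers counting systematically sampled fields is perfectly defensible. Choose immunofluorescence only if you need a co-marker to identify the cells. Nuclear staining can be sparse in fibrosis, so the spare section is well spent on AXIN2 RNAscope as corroboration. Prefer it to LEF1, because TGFβ can raise both LEF1 and overall β-catenin in cultured fibroblasts without activating Wnt transcription. That may not hold in your tissue, so check AXIN2 before calling darker nuclei Wnt activation.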